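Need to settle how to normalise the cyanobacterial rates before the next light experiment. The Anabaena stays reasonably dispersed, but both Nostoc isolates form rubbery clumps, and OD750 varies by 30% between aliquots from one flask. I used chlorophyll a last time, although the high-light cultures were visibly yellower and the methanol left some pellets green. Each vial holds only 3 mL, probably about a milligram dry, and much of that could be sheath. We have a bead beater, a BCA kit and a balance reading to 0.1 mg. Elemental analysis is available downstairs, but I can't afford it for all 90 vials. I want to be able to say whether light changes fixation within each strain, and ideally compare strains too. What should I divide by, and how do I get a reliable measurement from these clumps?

Divide by total protein, measured on the entire contents of each vial. That removes the aliquoting error and largely ignores the polysaccharide sheath. Chlorophyll changes with your treatment and would inflate the high-light rates, while a milligram is too little for your balance.

After the last gas sample, transfer everything to a screw-cap bead tube, pelleting in stages and rinsing the vial. Wash once and freeze. Beat in 0.5 mL of water with mixed 0.1 and 0.5 mm zirconia beads, plus a couple of 2 to 3 mm beads to tear the clumps. Start with five 45 second bursts, cooling between them. Add SDS to 1% afterwards to avoid foam, heat at 95 °C for ten minutes, spin, and run BCA on two dilutions against BSA in the same solution.

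Try this on spare clumps first. Check breakage under the microscope and re-extract the residue, beating longer if that yields more than about 10% extra. Include extract without BCA reagent to check pigment absorbance at 562 nm, and a BSA spike to check interference. If either is troublesome, precipitate with TCA and wash with acetone. For stubborn pellets, try hot 0.1 M NaOH with matched standards.

Protein isn't entirely independent of light, because phycobiliproteins are abundant and decline in bright conditions. Spend your elemental budget on three independent cultures per strain at the lowest and highest light, making 18 samples. Homogenise each and split it between protein and carbon and nitrogen analysis. Protein against nitrogen will flag strain differences in extraction, while a light effect that holds per carbon as well as per protein is much more convincing. Carbon includes sheath, so compare strains per protein.

For short-term light responses, distributing one preculture across all treatments largely avoids the acclimation problem. Either way, choose small, similar clumps to limit self-shading, and save homogenisation until after the assay, since breaking filaments damages fixation.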